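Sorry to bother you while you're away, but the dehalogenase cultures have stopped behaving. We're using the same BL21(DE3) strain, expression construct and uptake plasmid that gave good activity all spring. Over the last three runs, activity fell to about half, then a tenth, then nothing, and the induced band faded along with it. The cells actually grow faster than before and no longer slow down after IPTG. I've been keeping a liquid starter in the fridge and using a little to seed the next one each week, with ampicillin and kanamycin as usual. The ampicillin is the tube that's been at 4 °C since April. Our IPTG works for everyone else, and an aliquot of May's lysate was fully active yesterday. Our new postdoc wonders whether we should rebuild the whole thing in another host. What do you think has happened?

Your starter has almost certainly been taken over by cells that no longer express the enzyme, so there's no need for a new host. Weekly passaging favors any cell that sheds the burden, hence the faster growth and fading band.

Plasmid loss is likeliest if your construct is the ampicillin one, because the stock decays at 4 °C and carried-over beta-lactamase destroys what remains. The other possibility is a mutant that keeps the plasmids but has lost T7 expression, which fresh antibiotic won't cure.

The same fix covers both. Discard the starter and old ampicillin, and transform fresh BL21(DE3) with the original plasmid DNA, or streak an early glycerol stock. Use fresh carbenicillin or ampicillin at 100 µg/mL and kanamycin at 50 µg/mL. Start every run from a colony, with 0.5% glucose in the starter to limit leaky expression, and resuspend those cells in fresh medium before inoculating. Check two or three colonies for the induced band, freeze uninduced stocks of a good one at −80 °C, and keep antibiotic aliquots at −20 °C.

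If you want the cause, first plate dilutions of the old starter with each antibiotic and with neither. Far fewer colonies on either drug means plasmid loss, while equal counts suggest a mutant. Should fresh transformants also fail, sequence both plasmids before rebuilding anything.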